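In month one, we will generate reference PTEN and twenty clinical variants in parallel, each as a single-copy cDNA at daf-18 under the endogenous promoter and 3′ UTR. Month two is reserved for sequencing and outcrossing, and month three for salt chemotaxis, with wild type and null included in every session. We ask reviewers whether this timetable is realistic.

Day-to-day behavioral drift is already handled by the controls in each session. However, the timetable commits every strain to one expression design before showing that it delivers function. Any shortfall in a shared design passes to all its derivatives and hides their differences.

Here even the reference will look null. PTEN between these native elements is transcribed but doesn't rescue, plausibly because protein is scarce. In month three you would have twenty-one strains and no way to tell harmful variants from harmless ones.

Please stage the work. First build the reference in the complete configuration that rescues at single copy: native promoter, GFP::T2A, PTEN, unc-54 3′ UTR and retained downstream selection cassette. Make the first milestone a separation from a matched null that comfortably exceeds plate variation. Only then schedule the variants in the identical layout, including inactive PTEN-G129E, which should resemble the null.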